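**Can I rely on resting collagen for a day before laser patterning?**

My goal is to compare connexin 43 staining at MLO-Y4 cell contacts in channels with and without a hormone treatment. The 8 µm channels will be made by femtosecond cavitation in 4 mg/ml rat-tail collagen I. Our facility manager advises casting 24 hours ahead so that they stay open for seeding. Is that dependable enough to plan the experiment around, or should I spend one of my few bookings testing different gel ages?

**Best answer**

Yes, you can plan around it. For exactly that collagen and channel size, writing at 24 hours gives lumens that stay open, while writing straight after gelation gives ones that close as the bubbles collapse. Further crosslinking may be responsible, or changes in hydration or dissolved gas, but the benefit does not depend on knowing which. Testing ages would be worth a booking only if you needed a shorter wait.

Coat your glass and PDMS with aminosilane, follow with glutaraldehyde, and cast. Keep the set gels hydrated until the same time next day. At the laser, tune the dose for 8 µm in one of those gels at the depth you intend to image, then pattern the rest. When the bubbles are gone, do the normal inspection with confocal reflectance and approximately 0.5 µm fluorescent beads, ahead of seeding so that cells cannot obstruct them.

Follow your manager's schedule for both treated and control chips, and spend your bookings on the hormone experiment.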